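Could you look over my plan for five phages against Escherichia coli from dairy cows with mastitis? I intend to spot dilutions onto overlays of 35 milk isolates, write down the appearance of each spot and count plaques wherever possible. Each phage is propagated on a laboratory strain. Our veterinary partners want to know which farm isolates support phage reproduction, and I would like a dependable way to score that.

Add a liquid test for every pair that leaves an opaque zone without plaques. In clinical Klebsiella pneumoniae, most such isolates fail to amplify phage in broth, but some succeed, so plaque scoring undercounts hosts. That is worth checking for in your E. coli.

Mix exponential cultures in LB with 0.1 phage per cell and take a starting titre. Run phage without cells, phage with its laboratory strain, and each isolate without phage. Shake at 110 rpm and 37 °C for 24 hours, remove the bacteria, and titrate on the laboratory strain. Accept even a modest rise if it recurs independently and exceeds both counting error and any cell-free change. Repeat runs where the laboratory strain fails, and identify the progeny if an isolate yields plaques unaided.

Is this sure to work? No. The behaviour is not established for your species, and you may find no additional hosts. A rise also cannot distinguish growth of your stock from an enriched mutant or a released prophage. Spend the extra day per pair anyway, list amplifiers separately, and report the remainder as showing no amplification under these conditions.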